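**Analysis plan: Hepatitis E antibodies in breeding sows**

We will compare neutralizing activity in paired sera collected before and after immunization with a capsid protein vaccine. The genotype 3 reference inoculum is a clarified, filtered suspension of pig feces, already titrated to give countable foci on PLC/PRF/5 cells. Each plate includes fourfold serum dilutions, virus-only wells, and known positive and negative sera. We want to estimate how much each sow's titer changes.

Anti-capsid titers can be falsely low when the test virus carries a host membrane. That concern applies to virus from blood or culture supernatant, including ORF3-null virus released by PLC/PRF/5 cells. Such supernatants need 1% sodium deoxycholate for 2 hours at 37°C, followed by ultrafiltration.

Our inoculum comes from feces, where the virus is shed without its envelope after exposure to bile. PLC/PRF/5 cells serve only as the readout and do not affect the particles that first meet the serum. We will therefore use the inoculum without detergent.

We will incubate about 100 focus-forming units with each dilution for 1 hour at 37°C before plating. Percent neutralization will be calculated as 100 × (1 − foci with serum / mean foci in virus-only wells). Plates will be accepted if the positive control neutralizes in a dose-dependent manner and the negative control does not. We will report the reciprocal dilution giving 50% neutralization and each sow's fold change, expressing values outside the tested range as bounds.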